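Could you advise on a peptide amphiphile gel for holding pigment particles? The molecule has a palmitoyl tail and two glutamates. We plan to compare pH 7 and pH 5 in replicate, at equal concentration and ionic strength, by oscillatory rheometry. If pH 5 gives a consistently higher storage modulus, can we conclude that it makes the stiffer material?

Salt introduced during titration would be the usual concern, but you have matched ionic strength.

Your plan does resemble cases where forcing an early step spoils a later one. In diacetylene peptide amphiphiles, suppressing charge can strengthen assembly yet reduce photopolymerization, probably through altered packing. One glutamate-bearing example reacts best as a liquid at pH 7, so stiffness before irradiation can pick the wrong condition.

That trap requires a subsequent reaction that depends on molecular alignment. Your palmitoyl tail is saturated and has nothing to polymerize. The assembled gel is your finished material, and you are measuring the very property you want. So yes, that result would support your conclusion. Run the comparison as planned, and use pH 5 if it is stiffer.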